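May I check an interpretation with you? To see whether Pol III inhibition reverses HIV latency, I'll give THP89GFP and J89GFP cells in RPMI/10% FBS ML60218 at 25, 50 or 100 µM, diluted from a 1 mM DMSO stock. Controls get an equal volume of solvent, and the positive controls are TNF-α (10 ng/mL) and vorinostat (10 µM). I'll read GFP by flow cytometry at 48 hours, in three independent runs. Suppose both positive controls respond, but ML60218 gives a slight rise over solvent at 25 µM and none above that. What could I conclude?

You could conclude very little about Pol III, because the solvent would be damaging your cells. Working from a 1 mM stock, 25, 50 and 100 µM mean 2.5%, 5% and 10% DMSO. Over 48 hours, I'd expect stress at the first and extensive death at the other two. Matching the solvent doesn't rescue that, since dying cells can't make GFP in either arm. The positive controls only show that the cells respond without that DMSO load. So the slight rise could be real or stress-related, and the higher doses aren't true negatives. I'd repeat with a stock near 50 mM, solubility permitting, 0.2% DMSO throughout and a viability dye.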